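An αSMA fluorescent reporter is meant to separate activated fibroblasts from resting ones. Soon after a mouse heart attack, however, most cells containing the αSMA protein are still dark, probably because the reporter lags. The fluorescent fraction is largely genuine, yet most of the wanted cells go into the other tube.

CD4-Cre is meant to delete a gene throughout the T cell population. Rare CD8 cells escape permanently because they turn the enzyme off. If mutant cells dwindle, these escapees multiply and conceal the loss. With either tool, success in some cells is easily mistaken for success in all.

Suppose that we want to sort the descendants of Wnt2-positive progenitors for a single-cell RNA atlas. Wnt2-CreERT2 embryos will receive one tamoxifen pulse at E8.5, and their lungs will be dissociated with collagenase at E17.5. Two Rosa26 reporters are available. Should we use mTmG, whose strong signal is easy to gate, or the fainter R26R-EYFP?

Admission to this atlas depends on a single, short labeling event. Whenever such an event is incomplete, true members are discarded with the negatives. Unlabeled descendants correspond to the dark fibroblasts, and, like the CD8 cells, they have missed their chance for good. Harvesting later, which helps in the heart, cannot help here. The atlas could be pure and still lack a real lineage.

Which reporter misses more has to be learned empirically. Under these conditions, R26R-EYFP generally marks more than ten times as many cells, for reasons not established. The mTmG reporter can mark proximal vessels vividly while leaving the capillary contribution undetected.

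Choose R26R-EYFP. Before sequencing, cross driver heterozygotes to EYFP/mTmG mice and compare single-reporter littermates across several litters. Measure both the labeled share of live cells and each cell type's share of the labeled cells, with tamoxifen-free controls for leak. Describe any type still missing as undetected, with a contribution not excluded.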